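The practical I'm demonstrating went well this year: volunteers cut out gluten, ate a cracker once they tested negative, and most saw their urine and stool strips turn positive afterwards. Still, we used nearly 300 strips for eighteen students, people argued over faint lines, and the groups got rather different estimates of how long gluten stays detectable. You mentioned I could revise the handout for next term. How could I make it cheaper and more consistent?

I'd switch to urine only, with fixed sampling times and one rule for reading strips. Six strips each plus controls and spares comes to about 130, and dropping stool removes the variation from gut transit.

- Specify three gluten-free days before a single baseline test, so nobody uses up strips waiting to turn negative. List hidden sources such as soy sauce and beer.
- Give everyone the same weighed portion of one cracker brand at the same hour. Try two or three crackers for clearer lines, piloting this on a couple of volunteers.
- Collect at baseline and at 3, 6, 12, 24 and 36 hours, with similar, moderate fluid intake, since dilute urine weakens lines. Freeze the samples and test them together with positive and negative controls.
- Photograph strips at the kit's stated reading time under the same lighting. Have two students score the coded photographs against example images, with a third breaking ties.
- Report clearance as the interval between the last positive and the next negative, and pool the class data. Some spread will remain because people really do differ.

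If comparing urine with stool is a teaching aim, have three volunteers provide a baseline and four daily stools, which adds only fifteen strips. Ask those three to avoid gluten for perhaps two weeks beforehand, since peptides from their normal diet can reappear in stool a week or more later, even after a negative test.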